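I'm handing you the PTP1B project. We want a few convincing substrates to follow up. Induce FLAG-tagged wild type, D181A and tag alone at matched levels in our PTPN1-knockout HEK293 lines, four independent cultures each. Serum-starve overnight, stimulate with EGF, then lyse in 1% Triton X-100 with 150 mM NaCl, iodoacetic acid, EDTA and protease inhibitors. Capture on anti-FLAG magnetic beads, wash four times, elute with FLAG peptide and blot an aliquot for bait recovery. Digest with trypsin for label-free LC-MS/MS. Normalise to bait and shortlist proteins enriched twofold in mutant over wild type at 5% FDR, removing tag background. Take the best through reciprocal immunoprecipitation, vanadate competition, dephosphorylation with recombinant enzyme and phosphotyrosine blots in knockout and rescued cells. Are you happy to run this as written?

The reagent that makes us pause is iodoacetic acid, because it alkylates the catalytic cysteine that D181A needs for trapping. If we were adding the trap to a lysate, unquenched reagent could ruin the experiment. Here, though, complexes form inside living cells during EGF stimulation, and bound substrate shields the active site. At lysis, the reagent inactivates unoccupied PTP1B and other tyrosine phosphatases, limiting both dephosphorylation and new binding in the tube. We may lose complexes that dissociate quickly during four washes, but we only want a few convincing substrates. Leaving vanadate out of this buffer is right, since it would compete for the site.

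Now we consider what else separates mutant from wild type. Wild type lowers cellular phosphotyrosine, while the trap protects sites and may alter signalling, so some enriched proteins could be passengers on phosphorylated EGFR or other scaffolds. Bait normalisation will not remove that difference, and reciprocal immunoprecipitation and vanadate competition can both pass a passenger. However, we also require dephosphorylation by recombinant enzyme and a phosphotyrosine change between knockout and rescued cells. A mere passenger is unlikely to satisfy both.

Could the quantification mislead us? Expression is matched, recovery is checked, and no endogenous PTP1B competes for substrates. Both baits should share their endoplasmic reticulum anchor and dissolve similarly in Triton, so bait is a reasonable denominator for that pair, while tag alone identifies bead and antibody background. Substrates that bind both forms equally through another surface may miss the twofold cutoff, but that costs completeness, which we do not need. EDTA can bind vanadate, but the competition is a separate assay and does not affect this capture.

I am happy to run it as written. The main remaining risk is missing weak or transient substrates, and I am fairly confident that candidates surviving the whole sequence will be real.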